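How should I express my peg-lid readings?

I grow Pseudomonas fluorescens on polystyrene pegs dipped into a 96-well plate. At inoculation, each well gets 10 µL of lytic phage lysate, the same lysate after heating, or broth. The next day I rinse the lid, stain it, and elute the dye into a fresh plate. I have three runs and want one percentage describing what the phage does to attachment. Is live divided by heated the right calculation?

Best answer: A peg collects biomass in response to everything in its well. Heating stops infection, but the lysate's contents remain, and heated stock can itself increase biofilm. Dividing by those pegs could hide stimulation or exaggerate a reduction. If heated stock doubled attachment, a live stock that did nothing would appear to halve it.

Use the pegs given 10 µL of broth as your denominator. Within each run, subtract the reading from stained, cell-free pegs, and average the live (P), heated (H), and broth (U) groups. Your percentage is 100 × (P − U) / U. Report 100 × (H − U) / U beside it as a separate treatment, then summarize across runs.

Don't count on the heated effect cancelling out. Its cause is unknown, and live stock may not share it. Your percentage also describes the whole lysate, so separating particles from debris takes purified phage or phage-free lysate.

The evidence is narrow and results differ among labs, so check H/U on your own pegs. The two baselines are interchangeable only if it is near one.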